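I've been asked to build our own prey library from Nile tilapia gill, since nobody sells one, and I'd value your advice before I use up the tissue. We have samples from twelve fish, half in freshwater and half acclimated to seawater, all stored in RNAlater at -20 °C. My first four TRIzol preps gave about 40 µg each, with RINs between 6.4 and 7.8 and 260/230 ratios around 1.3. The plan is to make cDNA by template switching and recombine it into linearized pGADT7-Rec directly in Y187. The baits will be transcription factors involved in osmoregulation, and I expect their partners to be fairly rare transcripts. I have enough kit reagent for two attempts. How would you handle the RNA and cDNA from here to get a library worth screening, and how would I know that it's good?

I'd pool equal amounts from both salinities, favouring RINs of 7 or above. DNase-treat and column-clean to bring 260/230 near 2, then select poly(A) RNA. For the remaining tissue, blot off the RNAlater and discard the arches.

Prime 0.5 to 1 µg with oligo(dT), and use the fewest PCR cycles giving a good smear, usually 15 to 20. For rare partners, normalize with duplex-specific nuclease, confirming by qPCR that actin falls. Remove fragments below 400 bp, then cotransform 2 to 5 µg with 3 µg of vector, after rehearsing with control plasmid.

Plate dilutions before pooling. Aim for over a million independent clones, 90% with inserts averaging about 1 kb across 24 colonies, and rare transcripts detectable by PCR. Save the second attempt for random priming, which recovers N-terminal domains.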